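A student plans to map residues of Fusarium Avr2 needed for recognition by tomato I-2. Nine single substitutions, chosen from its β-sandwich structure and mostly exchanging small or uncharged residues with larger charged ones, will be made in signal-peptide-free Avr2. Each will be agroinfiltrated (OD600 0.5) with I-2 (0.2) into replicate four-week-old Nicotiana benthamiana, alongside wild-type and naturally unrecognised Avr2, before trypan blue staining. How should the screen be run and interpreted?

I picture one Avr2 molecule being made in a leaf cell about a day after infiltration. With no signal peptide it stays inside, where I-2 can detect it, but first it has to fold. If its new charged side chain points into solvent, it probably folds normally. If that side chain points between the two sheets, or disrupts a tight turn, the molecule may be held by chaperones and then degraded or aggregated. I-2 then sees little or nothing, and the leaf stays unstained, just as it would if a recognition contact had been removed.

How likely is that here? A modest drop in abundance probably wouldn't matter, because overexpression provides some margin. But burying a large charge can cost several kcal/mol, roughly the whole stability of a small domain. I'm not told that all nine positions are exposed, so a severe loss in one or more variants is quite plausible. The wild-type and naturally unrecognised controls show that the assay works, but say nothing about the fate of each new protein.

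I also wonder when to look for the protein. A cell that recognises Avr2 soon leaks and degrades its contents, so blotting co-infiltrated tissue could make the recognised variants look the least abundant. I need cells that are still alive.

I would therefore run the planned infiltrations with both controls on each leaf, add I-2 alone and each variant alone, and stain at roughly three days. From patches without I-2, I would immunoblot soluble extracts at about 36 to 48 hours, using an Avr2 antibody or a tag shown to preserve recognition. Cell death that depends on I-2 means the substitution is tolerated. Absent death with roughly wild-type protein levels identifies a candidate recognition residue, especially if it is exposed and clusters with the natural escape positions, though it doesn't prove direct contact. Absent death with little protein is uninformative, and I would retest that position with a gentler substitution.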